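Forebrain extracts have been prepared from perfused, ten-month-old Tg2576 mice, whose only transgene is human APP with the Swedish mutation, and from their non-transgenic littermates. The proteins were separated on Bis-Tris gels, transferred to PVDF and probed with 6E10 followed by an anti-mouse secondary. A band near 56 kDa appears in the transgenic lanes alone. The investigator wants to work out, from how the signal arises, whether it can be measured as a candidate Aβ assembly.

Human APP is the only transgene in these mice, and that determines which controls are needed. In animals that also express human tau, a wild-type comparison removes two human proteins at once. That matters because mutant human tau mice can give a 6E10 band near 55 kDa, possibly by cross-reaction, although the evidence is limited. Such models need a tau-only lane. Tg2576 has no human tau, so the non-transgenic littermate is the right control.

The procedure follows from the possible sources of signal at this position:

Transgenic signal = mouse IgG + other endogenous background + APP-derived material.

Littermate signal = mouse IgG + other endogenous background.

If the background terms are comparable, a band confined to the transgenics points to APP-derived material. Each step tests one part of that reasoning.

1. Load equal protein from transgenics and littermates, matched for age, region and extraction. This makes the background comparable. Include synthetic Aβ to confirm that detection works.
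2. Probe a duplicate with secondary alone. The anti-mouse antibody can detect endogenous heavy chain at about 50 kDa, and the amount can vary between animals. If it appears, deplete IgG or use directly conjugated 6E10.
3. Separate Aβ from other APP products. The 6E10 epitope is also present in full-length APP and some fragments, including C99 near 12 kDa. Probe with an APP C-terminal antibody, and test whether Aβ40 or Aβ42 end-specific antibodies recover the 56 kDa species.
4. Measure the band within the linear range of detection, correct for local background and normalize to total protein.

A band that requires the primary antibody, is absent from littermates, lacks the APP C-terminus and is recovered by end-specific antibodies can be reported as an Aβ-containing species of about 56 kDa. The investigator can proceed with these usual checks and the two genotypes already in hand.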